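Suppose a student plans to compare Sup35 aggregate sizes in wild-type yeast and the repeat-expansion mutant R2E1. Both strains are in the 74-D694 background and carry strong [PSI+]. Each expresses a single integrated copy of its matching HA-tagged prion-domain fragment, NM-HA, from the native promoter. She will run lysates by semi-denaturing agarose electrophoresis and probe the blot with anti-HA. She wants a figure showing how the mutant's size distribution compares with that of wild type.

**Question 1. When can an NM-HA tracer mislead a size comparison, and does that apply here?**

It misleads when adding it removes a difference that exists between the original strains. This happens with the deletion of Sup35 residues 98–111 in strong [PSI+] 74-D694 cells, where slightly enlarged aggregates become indistinguishable from wild type once both strains express their fragments. That is why a new mutant is first measured without a tracer.

The student's allele, however, is R2E1. Its aggregates are smaller than those of wild type, and they are known to stay smaller with the fragment present. She is using the prion variant and background in which that holds, so her tracer is suitable.

**Question 2. How should she carry out the comparison?**

She should follow the ordinary procedure. She grows both strains under the same conditions, harvests them at similar density, and prepares lysates in parallel. She confirms comparable Sup35 levels and equalizes total protein. Next she incubates the samples in SDS buffer without boiling, since boiling would dismantle the polymers. She runs them in neighboring lanes of one agarose gel, transfers them to a membrane and probes with anti-HA. Finally, she compares the position and spread of the smears at an unsaturated exposure and repeats the experiment with independent cultures.

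**Question 3. How should she interpret the blot, and does she need new strains?**

Smaller polymers travel farther, so she should expect the R2E1 smear to lie below the wild-type smear and can read that displacement as a size difference. Her legend should name the tracer, variant and background. Rebuilding the strains with a full-length tag would add work without solving any problem in this comparison. She should go ahead with NM-HA as planned.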